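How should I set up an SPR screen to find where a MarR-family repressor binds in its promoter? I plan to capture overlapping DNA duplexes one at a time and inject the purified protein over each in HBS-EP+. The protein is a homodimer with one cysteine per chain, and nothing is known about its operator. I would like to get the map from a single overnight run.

Most people would use the buffer as supplied and pick out the tallest responses. However, HBS-EP+ has no reductant, and an oxidized MarR protein can respond strongly on every probe, hiding its operator. Yours has a cysteine, so take the precaution of adding fresh 1 mM DTT to both the running buffer and the protein dilutions on your first night.

Inject 10, 100 and 1,000 nM protein at 50 µL/min, allowing 60 seconds each for binding and dissociation. Keep the top concentration, since specific binding can be weak. Express the late, reference-subtracted response as a percentage of Rmax, where Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Then align the positive probes.

If everything lights up, don't report a lack of sequence preference yet. Run one protein batch with and without DTT. If binding stays universal, try dilution, salt or competitor, and look for aggregates. If DTT leaves no binding, try more protein and consider that this repressor may need oxidation. If DTT leaves a few discrete positives, build your map from those.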